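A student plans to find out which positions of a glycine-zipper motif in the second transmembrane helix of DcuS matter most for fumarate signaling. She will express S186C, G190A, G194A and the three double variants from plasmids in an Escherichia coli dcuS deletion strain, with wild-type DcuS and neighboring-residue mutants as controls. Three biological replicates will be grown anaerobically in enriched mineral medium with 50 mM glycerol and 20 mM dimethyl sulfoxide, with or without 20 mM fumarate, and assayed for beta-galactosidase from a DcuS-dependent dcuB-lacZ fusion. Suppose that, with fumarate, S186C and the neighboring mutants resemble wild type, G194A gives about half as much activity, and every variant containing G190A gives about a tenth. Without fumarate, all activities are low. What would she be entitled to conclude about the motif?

Let's imagine that she names G190 as the key signaling position and turns out to be wrong. Which step could her controls have missed? Wild type shows that the plasmid and reporter work, and the neighbors show that this stretch tolerates substitution. Neither tells us how much G190A protein reaches the membrane, so a shortage could masquerade as a signaling defect.

How large would that shortage have to be? We would probably need to lose most of the protein to lose nine tenths of the output, especially since plasmid expression usually supplies more sensor than the chromosome does. Yet glycine to alanine adds just one methyl group and slightly favors both helix formation and membrane insertion. It is well suited to disturbing close helix packing, but unlikely to prevent insertion or unfold the domains on either side. The graded effects at 190 and 194, about one turn apart on the same face, fit a packing defect. A membrane-fraction immunoblot would be useful confirmation, particularly for the milder G194A effect, but depletion is the less likely explanation.

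We could also go wrong by ranking positions from unequal substitutions. Cysteine is small and may fit where serine did, so normal S186C activity doesn't make position 186 irrelevant. Similarly, G190A may already be near the reporter's floor, which would hide further damage in its doubles. Both points limit the finer interpretation without changing the observed order.

So we can conclude that, among the substitutions tested, G190 is the most critical position for fumarate-induced signaling, G194 contributes partially, and S186 tolerates cysteine. The low activities without fumarate show that none of the variants is locked on. This supports a functional role for the glycine face of the helix, although it doesn't tell us whether the defect lies in dimer formation or in movement within the dimer.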